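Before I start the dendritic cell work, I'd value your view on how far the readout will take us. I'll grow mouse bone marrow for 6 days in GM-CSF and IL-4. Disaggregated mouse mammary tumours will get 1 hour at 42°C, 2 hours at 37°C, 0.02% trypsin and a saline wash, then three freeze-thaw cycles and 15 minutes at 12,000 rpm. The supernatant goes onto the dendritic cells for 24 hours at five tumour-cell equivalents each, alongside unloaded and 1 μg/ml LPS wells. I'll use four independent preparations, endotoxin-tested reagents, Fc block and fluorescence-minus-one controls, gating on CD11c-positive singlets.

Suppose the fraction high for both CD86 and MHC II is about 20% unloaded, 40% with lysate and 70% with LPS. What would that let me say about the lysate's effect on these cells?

Your lysate dose is substantial: five cell equivalents means very roughly 0.5 mg of protein per million dendritic cells, so a real response is plausible.

Trypsin carryover is unlikely to explain it. You start at 200 μg/ml, and a wash plus dilution into culture should leave roughly 1 μg/ml or less, which serum inhibitors would overwhelm. Selective death is also a stretch. Moving from 20% to 40% without any maturation would require losing half of all the cells, entirely from the marker-low population, which should be obvious in your recovery. Endotoxin can act below 1 ng/ml, but tested reagents and consistency across four preparations make it an unlikely explanation. Assaying the finished lysate would cover anything introduced with the tumours.

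You could say that the lysate preparation promotes phenotypic maturation of these CD11c-positive cells, doubling the CD86-high, MHC II-high fraction at 24 hours. Its 20-point rise is about 40% of the 50-point rise with LPS, although that is no measure of relative potency, since your LPS dose is probably saturating. Attributing the effect to heat shock or tumour-specific material would need unheated and normal-tissue lysates, and claiming antigen presentation or better priming would need a T-cell assay.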